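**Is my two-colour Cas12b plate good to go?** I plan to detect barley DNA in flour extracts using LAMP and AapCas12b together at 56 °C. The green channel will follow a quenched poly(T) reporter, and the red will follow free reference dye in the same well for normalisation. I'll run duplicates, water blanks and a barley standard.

**Best answer:** With two colours and a nuclease in one well, ask whether the enzyme can generate both. An enzyme that accepts an unintended substrate can tie supposedly independent signals together. AapCas12b, once activated, can cut the mixed-base RNA reporters used for Cas13a, though it spares poly(U). Reports of false positives are mixed, so people running those duplexes should check the Cas12b target alone.

For that to happen, the second colour must come from a cleavable reporter. Yours comes from free dye, with no nucleic acid to cut, so barley-activated Cas12b can't raise it. Normalise green to red as usual, and run the plate as planned.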